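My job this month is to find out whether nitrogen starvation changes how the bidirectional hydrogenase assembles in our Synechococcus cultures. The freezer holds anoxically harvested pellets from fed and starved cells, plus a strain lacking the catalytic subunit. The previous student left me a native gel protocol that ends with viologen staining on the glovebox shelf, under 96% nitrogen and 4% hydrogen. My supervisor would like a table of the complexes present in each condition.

The last step needs changing. Dissolved H2 is about 0.8 mM times its partial pressure in atmospheres, so the glovebox provides only around 30 µM. Complexes tolerate that shortage unequally, and an abundant one could stay blank and enter my table as unassembled.

I will load 300 µg per lane, including the deletion strain, and run duplicate gels cold and anoxic. One goes into a gas-tight jar of anoxic buffer with 1 mM benzyl viologen. I will seal it inside the box, flush it with 100% H2 at the vented manifold, and photograph it unopened until no more bands emerge. That gel supplies the table. The other stays under glovebox gas with the same dye and timing. The evidence for this effect is qualitative and comes from one enzyme, so the pair will show me whether ours behaves similarly.

Every band absent from the deletion goes for mass spectrometry. If starvation removes one, I will check that subunit distributions along the sliced lane shift before I call it disassembly.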